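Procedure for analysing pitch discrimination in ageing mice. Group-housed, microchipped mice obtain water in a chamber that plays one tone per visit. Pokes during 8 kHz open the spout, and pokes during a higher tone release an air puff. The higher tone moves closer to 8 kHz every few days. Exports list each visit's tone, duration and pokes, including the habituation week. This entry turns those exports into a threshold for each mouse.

1. Plot habituation visit lengths, split by whether the mouse poked. Mice often dash through without apparently seeking water. Counting those visits as refusals raises false alarms and makes hearing seem poorer.
2. Set a cutoff enclosing the spike of short, almost entirely pokeless visits before calculating sensitivity. Derive it afresh, because the spike's position varies between setups. Without a distinct spike, do not filter.
3. Drop all visits below that cutoff for both tones, even those with pokes. Retain longer pokeless visits, since they carry the evidence of withholding.
4. For each mouse and frequency step, calculate (pokeless visits + 0.5)/(visits + 1), giving H for punished visits and F for safe visits from matching days. The added constants prevent infinite scores.
5. Find where d′ = z(H) − z(F) crosses 1, with z the standard normal quantile.
6. Report thresholds both ways, alongside the fraction excluded for each tone. Extra short visits on the punished tone suggest that you removed real avoidance.
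7. Repeat with nearby cutoffs to test stability. Filtering should chiefly lower F, so distrust it if H collapses.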